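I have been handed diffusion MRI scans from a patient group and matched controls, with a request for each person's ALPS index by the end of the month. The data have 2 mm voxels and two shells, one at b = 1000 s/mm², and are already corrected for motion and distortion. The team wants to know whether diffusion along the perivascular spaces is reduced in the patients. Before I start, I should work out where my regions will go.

Ordinarily I would pick the purest blue and green on the colour fractional anisotropy (FA) map, but colour only tells me which direction dominates. A minority of left–right fibres could leave the hue and principal eigenvector unchanged, and FA unremarkable, while raising Dxx. That is my numerator, since ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc). The inflation could be as large as the effect we want, and I cannot assume both groups share it equally.

So I need a map that shows crossings. I will fit tensors to the b = 1000 shell, divide the middle eigenvalue by the smallest, and black out a copy of the colour map wherever λ2/λ3 exceeds 1.8. That cutoff is empirical. I had better see on a few pilot scans that it darkens known crossings and spares coherent tracts, then leave it alone.

With identities hidden, I will open both maps and find the slice through the lateral ventricle bodies where blue projection and green association fibres separate best. On the darkened copy, each band gets a 2 × 2 voxel region in each hemisphere, moved if it includes a black voxel or lesion. My second shell would let me look for secondary left–right peaks in the fibre orientation distributions, though that check is untested.

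Then I will place regions independently on the ordinary map and report both indices. I expect the adjusted values to be lower and probably tighter. If the group difference shrinks, fibre architecture may explain part of it.

I must not oversell this. Small crossing fractions and angles under about 50° will slip through. The ratio also resembles ALPS itself, so some drop is built in, and I could be discarding real perivascular signal. With support from only one scanner, and no tracer or tractography reference, I cannot call the result glymphatic function.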